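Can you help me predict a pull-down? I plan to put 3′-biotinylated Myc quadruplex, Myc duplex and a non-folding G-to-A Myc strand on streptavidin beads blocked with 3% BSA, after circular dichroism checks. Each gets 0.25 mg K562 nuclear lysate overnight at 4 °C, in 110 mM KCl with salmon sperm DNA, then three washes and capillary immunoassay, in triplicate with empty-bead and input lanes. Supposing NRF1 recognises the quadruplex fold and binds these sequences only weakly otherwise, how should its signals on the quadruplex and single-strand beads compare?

The prediction depends on whether each strand is still in its intended state when NRF1 meets it. In potassium, the Myc sequence forms a very stable parallel quadruplex. Tethering through its 3′ end should leave the stacked guanines intact, and a night at 4 °C in 110 mM KCl favours that fold. The G-to-A strand experiences the same conditions but lacks the guanine runs needed to fold.

Once lysate arrives, the quadruplex meets helicases, nucleases and competing binding proteins. These would have to unfold, destroy or occupy most of the bait to erase the contrast. Cold and ATP depletion greatly limit active unwinding, a released strand readily refolds, and the 3′ attachment hinders exonucleases. Bait is also normally in excess of individual binding proteins. NRF1, meanwhile, samples both the beads and the salmon sperm DNA, which absorbs much of its nonspecific binding. Some bound protein will leave during the washes, but brief, cold washes containing potassium should preserve the fold and preferentially remove weakly held protein.

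The mutant has lost guanines as well as structure, so a protein that favours unfolded G-rich DNA could in principle show the same preference. To account for the result, however, that binding would have to be strong, whereas the stated supposition is that it is weak. The guanines of the Myc bait also spend almost all their time within quartets, leaving little unfolded strand available. This limits how far the mutant alone could prove fold recognition, but it does not change the prediction.

NRF1 should therefore give a clearly stronger signal on the quadruplex beads than on the single-strand beads, with the latter at or modestly above the empty-bead background. The duplex should also be low under this supposition. The exact ratio cannot be predicted without affinities and wash losses, but the expected direction is clear.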